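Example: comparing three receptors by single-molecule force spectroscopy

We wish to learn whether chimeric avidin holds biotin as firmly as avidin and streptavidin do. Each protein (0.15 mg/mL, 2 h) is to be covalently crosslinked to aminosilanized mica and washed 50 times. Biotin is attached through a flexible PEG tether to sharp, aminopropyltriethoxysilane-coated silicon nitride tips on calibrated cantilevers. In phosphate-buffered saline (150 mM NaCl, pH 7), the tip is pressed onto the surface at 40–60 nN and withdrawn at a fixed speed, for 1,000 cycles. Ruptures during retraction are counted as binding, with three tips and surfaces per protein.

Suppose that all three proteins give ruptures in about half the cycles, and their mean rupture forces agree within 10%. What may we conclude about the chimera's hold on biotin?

Let's put the forces side by side. A single biotin–avidin bond breaks at roughly 50 to 200 pN at ordinary pulling speeds, and recognition experiments normally press with a few hundred piconewtons at most. We are pressing with 40,000 to 60,000 pN. If we generously spread 50 nN over a patch 10 nm in radius, we get roughly 160 MPa, and a contact radius of a few nanometres takes us into gigapascals. A protein about 5 nm tall yields under something like a nanonewton, so we will crush or displace the molecules beneath the tip. We will probably also scrape the silane and PEG–biotin from its apex early in the 1,000 cycles.

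What could then give ruptures half the time? We have a worn tip driven into denatured protein, silane and perhaps exposed mica. It can adhere directly or pick up unfolded chains, which detach at tens to hundreds of piconewtons, overlapping the biotin range. The salt screens long-range electrostatics but does not prevent contact adhesion, and washing only removes loose protein. Some surviving tethers on the tip's flank might reach intact receptors, but we count every rupture, so we cannot separate those events. Three similar proteins crushed on the same surface chemistry could easily agree within 10%, and fresh tips would reproduce the artefact.

We therefore cannot conclude that the chimera holds biotin as firmly as the others, because the agreement most likely reflects shared nonspecific adhesion. We should repeat with new tips and surfaces at about 100 to 200 pN contact force, accepting only single ruptures preceded by PEG stretching at the expected length. Those events should largely disappear when we block with free biotin or use PEG tips without biotin. Then we can compare the force distributions at matched loading rates.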